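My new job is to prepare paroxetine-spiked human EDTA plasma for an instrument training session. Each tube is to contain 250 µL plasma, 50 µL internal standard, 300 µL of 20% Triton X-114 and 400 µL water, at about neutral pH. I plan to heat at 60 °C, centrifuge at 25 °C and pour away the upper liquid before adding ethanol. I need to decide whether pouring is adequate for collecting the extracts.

I should decant these tubes just as planned. The circumstance that would make me hesitate is a heavy dose of ammonium acetate, around 20–30% (w/v), in this same neutral mixture with 6% surfactant. Salt increases the density of the water, and at those levels the extract can lie with one aqueous layer beneath it and another above. A pour takes away only the upper one, leaving a sample that is larger and more dilute than the true extract.

Reading down my ingredients, I find plasma, internal standard, surfactant and water. No salt is added, and plasma's own salts come nowhere near that range. I will get two layers, with the viscous surfactant-rich phase on the floor of the tube and the aqueous liquid over it, free to be poured away. There is no reason to reach under the extract with a microsyringe or to set up extra comparison tubes.

After the spin I will pour off the water, add 500 µL ethanol to each extract and hand them over for the session.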